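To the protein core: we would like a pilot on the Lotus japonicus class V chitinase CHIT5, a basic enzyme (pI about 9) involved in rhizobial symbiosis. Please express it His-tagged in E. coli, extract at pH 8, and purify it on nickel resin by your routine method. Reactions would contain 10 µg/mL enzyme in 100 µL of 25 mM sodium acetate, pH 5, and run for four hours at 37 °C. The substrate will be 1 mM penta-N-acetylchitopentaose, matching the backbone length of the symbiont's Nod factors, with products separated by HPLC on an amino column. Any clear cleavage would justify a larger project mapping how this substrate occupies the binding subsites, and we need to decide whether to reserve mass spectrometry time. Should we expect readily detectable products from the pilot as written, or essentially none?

The first thing I'd question is whether a symbiotic class V enzyme will cut a plain chitin oligomer at all. This family includes specialised Nod factor hydrolases that depend on the substrate's fatty acyl chain, and your pentamer matches the backbone but lacks that chain. Still, a role in symbiosis does not imply loss of ordinary chitinase activity. Cleaving Nod factors and cleaving chitin oligomers use the same chemistry, and nothing you describe points to a cleft that excludes the unmodified sugar. Five residues are normally enough to span the cleavage site of a plant class V chitinase, giving mainly dimer and trimer.

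Next I'd consider whether we can make active protein. Extraction at pH 8 is about one unit below the pI, so the enzyme should carry a modest positive charge, and the salt in routine nickel buffers should help keep it soluble. Binding to the resin depends on the tag. Insoluble expression is possible with any secreted plant protein, but this fold does not generally require glycosylation, and I'm assuming the usual construct without its signal peptide. Acetate at pH 5 and 37 °C are conventional conditions for such enzymes.

Could there simply be too little turnover? Assuming a mass near 40 kDa, 10 µg/mL is 0.25 µM enzyme against 1,000 µM substrate. Converting 10% would take 400 turnovers per enzyme in four hours, or about 0.03 per second, which is a very modest demand on a chitinase. That would give about 100 µM of each product, or 2 nmol in an assumed 20 µL injection. An amino column resolves these short oligomers well, and their acetyl groups allow detection at that level near 200 to 210 nm. Further digestion or transglycosylation could complicate the pattern for subsite mapping, but either would still show the activity your pilot is looking for.

You should expect readily detectable products, probably dominated by chitobiose and chitotriose. I'm fairly confident of that, so I would run the pilot as written and reserve the mass spectrometry time.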